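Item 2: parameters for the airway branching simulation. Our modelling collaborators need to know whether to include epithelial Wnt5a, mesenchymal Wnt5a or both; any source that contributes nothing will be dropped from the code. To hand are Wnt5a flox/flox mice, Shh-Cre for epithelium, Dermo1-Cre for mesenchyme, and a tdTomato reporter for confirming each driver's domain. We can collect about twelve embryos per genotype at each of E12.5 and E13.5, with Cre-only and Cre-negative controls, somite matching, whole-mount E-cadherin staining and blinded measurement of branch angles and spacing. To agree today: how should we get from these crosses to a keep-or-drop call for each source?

Wnt5a is secreted, so the tissue that makes it need not be the only tissue that uses it. Protein from the epithelium and the adjacent mesenchyme can reach the same responding cells, which cannot tell where it came from. If you delete one source, the other may still supply enough for normal branching. Both single knockouts could then look normal even though Wnt5a is essential, and your collaborators would drop two sources that each do real work.

Your controls cover other problems well. Cre-only embryos account for effects of the driver alleles, somite matching limits confusion with developmental delay, and blinding protects the angle measurements. But none of these, nor more embryos, would distinguish an idle source from one whose loss is covered. For that, you need to remove each source when the other is already gone.

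You can do this with the lines you have. Males carrying both drivers and one floxed allele, crossed to flox/flox females, should give each single knockout and the double at about one in eight. That means an extra breeding generation and roughly a hundred embryos per stage, but the same litters supply the controls, including those carrying both drivers.

There is also a risk that Wnt5a persists in the targeted tissue. The reporter shows where Cre has acted, but does not establish that both Wnt5a alleles were removed early enough. Check with an in situ probe against the floxed exon as branching begins. If substantial transcript remains, treat a negative result for that source as unresolved and keep it.

I would agree today to collect both singles and the double, and have the modellers fix the smallest change in angle or spacing that matters. Keep a source if removing it changes branching either alone or on top of the other deletion. If only the double is abnormal, keep both as redundant inputs. Drop a source, for these stages and measurements, only when the confidence intervals exclude a meaningful effect in both comparisons.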